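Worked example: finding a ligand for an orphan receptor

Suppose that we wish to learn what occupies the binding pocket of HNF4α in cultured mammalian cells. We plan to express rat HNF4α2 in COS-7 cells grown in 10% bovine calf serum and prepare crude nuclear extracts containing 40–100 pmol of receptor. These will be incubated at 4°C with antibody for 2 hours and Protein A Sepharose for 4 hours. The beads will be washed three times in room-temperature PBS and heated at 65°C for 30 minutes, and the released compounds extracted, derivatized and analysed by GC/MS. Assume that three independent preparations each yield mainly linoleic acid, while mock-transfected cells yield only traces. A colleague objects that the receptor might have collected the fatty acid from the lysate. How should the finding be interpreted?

The mock preparations show that recovery of linoleic acid depends on the receptor, and the three repeats show that it is reproducible. Neither establishes when binding happened, so the colleague's objection has to be judged from how the receptor behaves.

For the lysate to be the main source, most receptors would have to emerge from the cells empty, or exchange their original ligand during handling. An empty pocket is unlikely, since the protein has folded and spent many hours at 37°C in cells continuously supplied with serum fatty acids. Wholesale exchange is also unlikely. HNF4α encloses its fatty acid in a buried hydrophobic pocket and holds it tightly enough to carry it through protein purification. The six hours of incubation take place at 4°C, where opening of that pocket should be slow, and preparing nuclei has already removed the serum and much of the cellular lipid. Retention through three warmer washes also fits slow release. A little exchange could occur, but it would have to replace most of the original occupant to change the identification. Adding deuterated linoleic acid at lysis would measure it directly if the colleague wanted a number.

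The reasonable interpretation is that linoleic acid is the main ligand occupying HNF4α in these serum-grown COS-7 cells. This identifies an occupant of the pocket, leaving its effect on transcription as a separate question.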